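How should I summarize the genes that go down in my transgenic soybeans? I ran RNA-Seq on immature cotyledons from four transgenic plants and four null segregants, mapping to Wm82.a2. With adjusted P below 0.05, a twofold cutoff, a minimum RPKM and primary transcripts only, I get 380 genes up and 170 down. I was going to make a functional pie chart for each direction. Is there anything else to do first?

Most people would chart those lists directly, but that assumes every entry is an mRNA. Wm82.a2 gives ordinary gene identifiers to dozens of ribosomal DNA segments. If your transgenic libraries hold less leftover rRNA, those segments can all appear downregulated and clear every cutoff you used. With more rRNA, they would appear upregulated. They can fill a quarter to a third of one pie, although evidence is sparse and your share could be zero.

To find out, BLAST the model transcripts against soybean nuclear and organellar rRNAs. Mark hits near or above 90% identity over 100 bases, whatever their descriptions say. Ribosomal protein genes are real messages and stay in. Now restate your 380 and 170 with and without the marked models.

Also divide rRNA reads by total reads in each library, counting each once, and see whether that fraction differs by genotype or extraction day. Rerun normalization and testing without the marked models, then draw your charts. Don't conclude that the transgene alters rRNA unless you confirm it independently in unselected RNA.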